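A retinal physiologist would naturally assume that the standard glutamate-receptor blockers silence signals from rods and cones. Yet the pathway reporting darkness can keep working, probably because one receptor type is incompletely blocked, and its output gets credited to another light sensor. Any customary means of inactivation can mislead like this if its completeness goes unmeasured.

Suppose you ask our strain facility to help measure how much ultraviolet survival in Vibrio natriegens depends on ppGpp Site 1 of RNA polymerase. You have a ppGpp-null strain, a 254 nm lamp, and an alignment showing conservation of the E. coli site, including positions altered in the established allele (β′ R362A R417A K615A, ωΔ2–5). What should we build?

Copying that allele would be like trusting the standard blockers. Designed from low-resolution structures, it spares most of the guanine pocket and probably retains binding. In E. coli its mild phenotype makes protection through Site 1 look like the work of other targets. In your species this is a suspicion to test.

We recommend the equivalents of β′ K615A, I619A, D622A and Q623A, with ω intact. These remove base recognition and, in E. coli, nearly reproduce ppGpp-null sensitivity. Compare survival with wild type and your null across doses. Before interpreting a small defect, titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp, where only wild type should bind appreciably.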